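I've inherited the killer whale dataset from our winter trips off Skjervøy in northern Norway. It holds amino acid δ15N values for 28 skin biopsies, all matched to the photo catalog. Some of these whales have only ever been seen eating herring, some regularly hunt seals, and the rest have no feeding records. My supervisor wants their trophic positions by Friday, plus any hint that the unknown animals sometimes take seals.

The usual glutamic acid equation would land about two levels low, so I'll pair proline with phenylalanine: TP = 1 + (Pro − Phe − 3.1)/4.5. That is plausible for Norwegian killer whale skin, but other labs get mixed results, including misranked species. My first job is checking that our known feeders fall near one plus their diet-weighted prey TP. If they do, I'll compare only skin within this population. Occasional seal meals could escape both TP and threonine, so I'll cluster the multi-amino-acid profiles and label the groups from our feeding records.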